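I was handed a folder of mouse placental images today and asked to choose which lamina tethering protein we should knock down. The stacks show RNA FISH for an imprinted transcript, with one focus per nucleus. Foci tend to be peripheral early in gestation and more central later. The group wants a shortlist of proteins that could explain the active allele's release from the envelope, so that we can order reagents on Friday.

Any shortlist assumes that the gene changes position, but these images locate only its RNA. A lone focus can sit well away from both alleles, so the gene might have stayed put. Before ordering, I need RNA–DNA FISH at both stages, with tyramide detection of the RNA followed by denaturation and a second-colour locus probe. I'll measure each focus's 3D distance to the nearest allele. If they consistently fall within our roughly 1 µm cutoff, I'll remeasure the shift using DNA. Otherwise I need another, validated allele tag before pursuing tethers.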